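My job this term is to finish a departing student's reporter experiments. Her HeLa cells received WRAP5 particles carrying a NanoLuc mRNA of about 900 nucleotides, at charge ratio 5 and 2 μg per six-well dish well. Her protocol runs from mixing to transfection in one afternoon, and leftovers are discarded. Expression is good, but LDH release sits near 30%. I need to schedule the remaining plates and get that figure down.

Can I manage with half the dose? I should ask that first, because 1 μg in 2 mL is generally harmless even when newly mixed.

If I cannot, those discarded leftovers may have been worth keeping. My instinct says that waiting only spoils mRNA particles, yet with this peptide a month or three at 4 °C can remove most of the membrane damage while leaving good expression. Time since mixing therefore belongs in the protocol alongside dose and ratio.

Twelve wells require 24 μg of mRNA and 72 nmol of WRAP5. I will assemble that today by her procedure, refrigerate it and book the cells for day 30, as nobody knows whether a shorter wait works. I will also set aside both ingredients separately for a same-day control.

Before use I want light scattering to show 50–90 nm particles. Then old and new go onto a shared plate for LDH and luminescence. The benefit is not firmly established, so I will commit the remaining experiments only if leakage is lower and the signal is sufficient.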